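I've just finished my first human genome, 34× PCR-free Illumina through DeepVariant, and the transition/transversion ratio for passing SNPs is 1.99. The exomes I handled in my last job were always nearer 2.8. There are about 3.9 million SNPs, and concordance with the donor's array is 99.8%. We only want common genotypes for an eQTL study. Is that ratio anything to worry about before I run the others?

No, 1.99 is fine. Human whole genomes normally come out at about 2.0 to 2.1, and DeepVariant often sits at or just below the lower end. Exomes run higher because coding sequence is rich in CpG sites, which mutate mostly by transition, and because selection removes more of the transversions. Your 3.9 million SNPs and 99.8% array concordance also look healthy, so go ahead with the others.

For the eQTL study, I would do the following:

1. Keep the same reference and DeepVariant version throughout, and write gVCFs with --output_gvcf so that you can distinguish reference genotypes from missing data.
2. Joint-genotype with GLnexus using its DeepVariantWGS preset.
3. Check each sample for depth, contamination, sex and relatedness. Ti/Tv only deserves another look if one sample stands apart from the rest.
4. Keep variants with a call rate of at least 95% and minor allele frequency of at least 5% (or 1% with several hundred donors), dropping those with Hardy-Weinberg p below 1e-6 within an ancestry group.

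Once you have the RNA-seq alignments, match them to the genotypes with QTLtools mbv, since sample swaps are common and easily fixed at that stage.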